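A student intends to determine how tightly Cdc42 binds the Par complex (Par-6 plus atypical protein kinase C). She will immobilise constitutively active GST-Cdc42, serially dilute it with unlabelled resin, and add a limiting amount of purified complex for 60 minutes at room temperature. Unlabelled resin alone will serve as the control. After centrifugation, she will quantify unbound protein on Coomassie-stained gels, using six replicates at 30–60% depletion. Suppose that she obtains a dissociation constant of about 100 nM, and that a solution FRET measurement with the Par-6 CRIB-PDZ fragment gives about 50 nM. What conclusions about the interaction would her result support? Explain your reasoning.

Supernatant depletion measures binding at equilibrium without washing away bound protein. Because the complex is limiting, free Cdc42 is close to the total added, and the unlabelled resin accounts for nonspecific loss. Measurements at 30–60% depletion are well placed to estimate the dissociation constant.

Could using the whole complex greatly alter the affinity? If the kinase or the rest of Par-6 strongly helped or hindered binding, the two constants should be far apart. They differ only twofold, which corresponds to RT ln 2, or about 0.4 kcal/mol, out of roughly 10 kcal/mol of binding free energy. Such a gap is ordinary between a resin assay and solution FRET, so there is no substantial disagreement for construct choice to explain.

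Her result supports direct, tight binding of active Cdc42 to the Par complex, with a dissociation constant of about 100 nM. It agrees with the fragment measurement and is consistent with the Par-6 CRIB-PDZ region supplying essentially all of the affinity.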